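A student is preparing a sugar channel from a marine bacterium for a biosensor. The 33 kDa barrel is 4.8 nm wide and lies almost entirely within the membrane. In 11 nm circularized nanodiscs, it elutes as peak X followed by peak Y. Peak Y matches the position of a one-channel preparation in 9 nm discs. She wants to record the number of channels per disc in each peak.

**1. Which peak probably holds two channels?**

Y is the better candidate. Two barrels span 9.6 nm, while the bilayer offers about 11 − 2 = 9 nm. The belt cannot lengthen, so the pair should form a compact, lipid-poor oval. Estimate lipids as 2(A − nP)/0.6, with enclosed area A ≈ 64 nm², pore-inclusive footprint P ≈ 18 nm², and n copies. One channel leaves about 150 lipids, and two leave about 90 before deformation removes more.

**2. Does matching the 9 nm preparation show that Y holds one?**

It does not. Elution reflects hydrodynamic size, and two barrels with little lipid can migrate like one barrel in a shorter belt. The reference may also have shrunk below its nominal diameter, so she should measure it.

**3. How can she settle the assignment?**

She should image X and Y separately by cryo-EM and count barrels in class averages, since the geometric argument has little direct testing behind it. Calibrated densitometry should give channel-to-scaffold molar ratios near 0.5 for one copy and 1 for two. Total mass may be ambiguous because lost lipid offsets added protein.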